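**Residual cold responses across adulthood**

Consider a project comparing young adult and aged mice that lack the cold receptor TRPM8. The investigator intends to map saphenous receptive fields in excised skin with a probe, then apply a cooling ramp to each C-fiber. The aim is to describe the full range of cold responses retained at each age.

A fiber can be mechanosensitive and still go undetected as a cold responder in a mechanical survey. In this knockout, the fibers at risk activate near 32°C, adapt rapidly and deliver roughly triple the spikes of other responders. An ice search finds them, whereas probing alone can make the skin seem less sensitive than it is.

Apply both searches to each filament, with the bath at 33–35°C. Increase the flow and use filaments carrying C-fiber activity and one to five mechanical fields. Draw a 1 cm³ ice cube slowly above the corium, avoiding contact. Where brisk firing begins at once, place a ring, verify a single unit, cool to about 7°C over 60 seconds and test with the probe. Score four or more spikes as a response.

Give strong, adapting units counterbalanced ramps from 34°C and 30°C. Loss of the strong response at the lower baseline calls for repeating any prevalence sample collected there.

For the age comparison, equalize baseline and search effort, and report two separate measures: percentage responding among probed units, and ice-positive filaments per filament tested.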